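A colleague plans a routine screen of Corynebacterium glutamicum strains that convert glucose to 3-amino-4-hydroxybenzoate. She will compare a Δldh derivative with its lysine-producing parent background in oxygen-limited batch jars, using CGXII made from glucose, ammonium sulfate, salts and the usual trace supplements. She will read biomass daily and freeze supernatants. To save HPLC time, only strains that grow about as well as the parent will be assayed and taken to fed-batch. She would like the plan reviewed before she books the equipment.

In these cultures, the poorer grower is the better producer. In urea-free CGXII like hers, expect Δldh to reach roughly half the parent's biomass, though that gap is uncertain, and about 1.7 times its titre. Her growth filter would discard it unassayed.

Urea improves the mutant's growth. In fed-batch with urea, it keeps pace with the parent for about the first 75 hours and finishes about a third higher in titre and yield. Why urea helps is unknown, and its own effect on production is not established. The evidence covers only one Δldh strain, so she should revise the plan as follows.

1. Grow both strains side by side, with and without urea, in replicate. Compare several doses, since no best dose is established.
2. Match agitation, aeration and volume, because a dissolved oxygen reading of zero does not define oxygen supply. Workable conditions are 90 mL in a 200 mL jar at 26 °C, 200 rpm and 0.5 vvm, with ammonia holding pH at 7.0.
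3. Measure biomass and titre in every culture. Titre divided by biomass at a common time is useful for shortlisting, but check titre itself, since halving biomass doubles the ratio with no extra product.
4. Measure by-products in both batch and fed-batch. The mutant makes much less acid in urea-free batch, but in fed-batch with urea, expect temporarily about twice the parent's succinate, and about 1.5 times its acetate.
5. If urea improves the mutant's growth without costing titre, give it to both strains in fed-batch. If both gain equally, treat it as a general medium improvement. If it does nothing, look for another limit, but keep a slow grower with a good titre.

She should drop the growth filter and choose the strain on fed-batch titre and yield in the same medium.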